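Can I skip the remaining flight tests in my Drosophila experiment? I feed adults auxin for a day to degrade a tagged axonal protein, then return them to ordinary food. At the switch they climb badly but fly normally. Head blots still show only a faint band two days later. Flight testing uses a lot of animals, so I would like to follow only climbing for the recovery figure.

Keep testing flight. That faint band means your one-day treatment produced days of depletion. Each behaviour has its own delay before failing, so flight could give way on ordinary food, even as climbing improves.

First keep flies of the same age on auxin and record when each ability declines, covering the whole period your band stays faint. Any ability that fails within that span is at risk after withdrawal. Then test both daily after the switch, with blots and age-matched controls. This reasoning comes from limited work in worms, so let your own time course decide.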